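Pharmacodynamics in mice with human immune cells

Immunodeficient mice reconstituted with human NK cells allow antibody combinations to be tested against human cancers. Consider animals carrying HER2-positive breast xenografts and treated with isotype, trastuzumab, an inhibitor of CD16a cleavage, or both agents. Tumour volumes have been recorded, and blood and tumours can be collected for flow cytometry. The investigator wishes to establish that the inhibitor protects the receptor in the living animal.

The primary measurement should be made on circulating NK cells. Although the tumour is where NK cells meet antibody-coated targets, its NK cells and macrophages may display less CD16a during effective combination treatment. The probable reason is that synthesis and internalisation also govern receptor levels there, and a cleavage inhibitor does not control these.

Anticoagulated blood is cleared of red cells and stained promptly in the cold, using a CD16 clone shown not to compete with the inhibitor. Human NK cells are gated as live CD45⁺CD3⁻CD56⁺ singlets, with myeloid cells excluded. CD16 must not help define them, since cells that had lost it would be missed. With the threshold set by a fluorescence-minus-one control, each animal's value is 100 × CD16a⁺ NK cells / all NK cells.

Two comparisons follow in order. Trastuzumab alone must lower the value relative to isotype, since rescue requires a loss. The combination must then exceed trastuzumab alone. Evidence for the contrast between blood and tumour is narrow and comes from cetuximab, so a pilot should confirm both differences with trastuzumab.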